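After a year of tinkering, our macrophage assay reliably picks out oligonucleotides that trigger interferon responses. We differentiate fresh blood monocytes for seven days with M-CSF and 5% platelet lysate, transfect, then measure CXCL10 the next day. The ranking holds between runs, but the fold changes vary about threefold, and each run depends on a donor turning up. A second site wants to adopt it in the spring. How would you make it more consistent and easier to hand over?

The biggest gain will come from replacing fresh blood with a frozen monocyte bank and reporting results against a reference oligo. A stable ranking means the assay works, and threefold variation is ordinary for primary macrophages.

Buy leukopaks from three to five donors, isolate CD14 cells and freeze single-use vials at about 10 million per ml in 10% DMSO or a commercial freezing medium. One pak typically yields several hundred million monocytes. Qualify each donor once, and compare fresh with frozen on about ten oligos spanning your range. Keep donors separate, and confirm hits in three. Buying frozen monocytes from reserved lots is easier if you can afford it.

Next, change the calculation. Unstimulated CXCL10 usually sits near the detection limit, so small baseline differences swing the fold change. Put a reference oligo dose response, a weak positive, an inactive oligo and reagent alone on every plate, and report concentrations as a percentage of the reference. Try this on your old runs first if they share a positive control, as it may remove much of the variation for free. An IFN-beta well also helps separate poor transfection from poorly responding cells.

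Reserve enough of one lot each of platelet lysate, M-CSF and transfection reagent for both sites. Lysate is the likeliest to vary, so check it before committing. It can itself activate interferon signalling in glioblastoma cells, and if it does so in macrophages, which is uncertain, the raised baseline would shrink your fold changes. Differentiate the same donors' cells in lysate and in 10% FBS, and compare raw unstimulated CXCL10, MxA mRNA and the reference response. Keep lysate if they are similar. If it raises the baseline, switch to FBS once you've confirmed that the ranking holds.

Harvest and replate on day six at a fixed density, around 30,000 to 50,000 cells per 96-well, and specify the complexing time, harvest time and supernatant dilution.

For the handover, set acceptance limits for viability, background and reference response from about ten runs. Have their operator run it beside you, since that exposes the steps nobody wrote down. Then test a blinded panel at both sites and swap supernatants to separate culture differences from immunoassay differences.

If you need higher throughput, THP-1 reporter cells make a convenient first screen, but their nucleic acid sensing differs, so check that they reproduce your ranking.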